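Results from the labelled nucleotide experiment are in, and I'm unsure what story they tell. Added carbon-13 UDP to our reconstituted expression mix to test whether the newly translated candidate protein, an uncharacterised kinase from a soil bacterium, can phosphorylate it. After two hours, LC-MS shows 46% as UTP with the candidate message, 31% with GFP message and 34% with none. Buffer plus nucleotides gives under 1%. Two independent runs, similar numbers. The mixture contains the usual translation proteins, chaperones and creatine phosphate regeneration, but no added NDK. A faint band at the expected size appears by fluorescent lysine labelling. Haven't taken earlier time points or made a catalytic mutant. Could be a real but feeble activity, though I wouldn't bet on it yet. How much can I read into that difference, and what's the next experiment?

It's suggestive, but doesn't yet show kinase activity. The 12 to 15 point excess repeats, but the mix converts a third of the UDP by itself, probably through contaminating NDK or creatine kinase side activity. Different messages could shift that background by changing nucleotide consumption.

I'd test the protein outside the mix:

1. Purify the His-tagged candidate and a predicted catalytic mutant in parallel, ideally from an ndk deletion strain, with an empty-vector preparation.
2. Incubate 1 µM protein with 1 mM ATP, 200 µM labelled UDP and 5 mM magnesium, without regeneration.
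3. Sample at 0, 5, 15, 45 and 120 minutes.

A rate that scales with protein and disappears in the mutant would be convincing. If purification fails, run that time course in the mix, comparing equally expressed candidate and mutant. For that, omit trigger factor if it's among your chaperones, since it can carry host NDK through purification and translation doesn't require it. Other components may contribute too, so recheck the no-message background.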